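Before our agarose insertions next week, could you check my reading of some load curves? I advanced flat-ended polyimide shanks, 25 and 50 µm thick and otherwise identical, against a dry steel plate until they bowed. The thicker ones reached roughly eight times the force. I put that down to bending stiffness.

Your reading is right. Inside agarose, extra force can come from conical cracking or shaft friction, but your shanks pressed on steel and penetrated nothing. Use the usual buckling formula, P = π²EI/(KL)², where E is the modulus, L the free length, K the end-condition factor and I = width × thickness³/12. Doubling thickness predicts eight times the load, so report these as buckling loads. Gel behavior is less consistent from lab to lab, so check cracks and friction yourself next week.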